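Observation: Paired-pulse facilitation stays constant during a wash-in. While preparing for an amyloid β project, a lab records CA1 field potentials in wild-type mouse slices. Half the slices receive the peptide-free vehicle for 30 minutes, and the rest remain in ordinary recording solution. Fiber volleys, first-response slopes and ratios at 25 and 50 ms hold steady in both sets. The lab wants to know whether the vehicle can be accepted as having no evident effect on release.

Paired-pulse ratios reflect postsynaptic receptor behavior as well as transmitter release. With amyloid β present, a constant ratio therefore calls for imaging, since receptors desensitized beforehand might hide increased release. That account is unreplicated and related results are mixed, so it needs checking in any preparation given oligomers.

These wild-type slices received no peptide, so the usual reading applies. Divide the mean second slope by the mean first slope, and compare the before-and-after changes between sets. If the confidence intervals exclude meaningful shifts in both ratio and first response, accept the vehicle and proceed.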